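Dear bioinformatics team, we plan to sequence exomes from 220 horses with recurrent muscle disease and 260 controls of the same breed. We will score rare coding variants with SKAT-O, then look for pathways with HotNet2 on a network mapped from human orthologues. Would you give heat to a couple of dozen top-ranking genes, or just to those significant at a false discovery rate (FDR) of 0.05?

Your second option makes a single threshold final, before any independent evidence can speak for the rejects. Wherever that is done, real cases lacking the classic signature vanish together. In decontamination testing, for instance, prion protein is recognised by its shrinking after digestion, so protein that survives on steel without shrinking gets overlooked.

Your classic signature is a tiny p-value, which a causal gene carried in altered form by only a few horses may be unable to produce. I suspect that you would lose much of the pathway and conclude that the disease is genetically simpler than it is.

The guidance comes from simulated human exomes, so we should plant known modules in your network and compare recovery and false findings under both options. I expect the first to do better, because HotNet2 chooses among the genes you heat and does little for the others. It may also stop if given fewer than 20. Please resist stretching to 50 or 100, where most reported genes can be wrong, or using a local FDR inflection, which behaves unpredictably. Unless our check disagrees, use network genes with FDR < 0.5, falling back on the top 20 when fewer qualify, with heat of −log p for those and zero otherwise.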